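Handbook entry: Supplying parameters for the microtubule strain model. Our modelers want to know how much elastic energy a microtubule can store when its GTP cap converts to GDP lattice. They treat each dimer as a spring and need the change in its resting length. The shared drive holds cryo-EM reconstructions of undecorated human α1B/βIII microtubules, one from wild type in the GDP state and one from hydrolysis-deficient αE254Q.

A pure αE254Q lattice shows only about half the expansion of the best cap mimic. Spring energy scales with displacement squared, so yours would probably be fourfold low.

1. Mix 20% αE254Q with 80% αE254N, because mixing probably interrupts repeated structural perturbations.
2. Tune the ratio to wild-type growth speed, since preparations differ.
3. Check nucleation, straightness and protofilament number, because untuned properties test fidelity.
4. Remeasure dimer rise without EB3, which alters it. Expect about 1.7 Å of expansion.
5. Label the energy as mimic-derived, since the native cap lacks a high-resolution structure.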